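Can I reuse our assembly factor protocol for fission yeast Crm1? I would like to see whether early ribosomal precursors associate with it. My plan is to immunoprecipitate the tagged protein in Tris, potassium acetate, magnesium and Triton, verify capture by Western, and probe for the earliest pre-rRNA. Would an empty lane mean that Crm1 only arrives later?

You could mistake failed recovery for late arrival. In budding yeast, that buffer can miss even known Crm1 cargoes, which a phosphate buffer recovers. If your species behaves similarly, capturing bait won't validate an empty lane, so also probe known pre-40S and pre-60S cargoes.

Split tagged and untagged extracts between your buffer and 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM orthovanadate, protease inhibitors and 0.2% NP-40 Alternative. Switch only if cargo enrichment improves at comparable bait recovery.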